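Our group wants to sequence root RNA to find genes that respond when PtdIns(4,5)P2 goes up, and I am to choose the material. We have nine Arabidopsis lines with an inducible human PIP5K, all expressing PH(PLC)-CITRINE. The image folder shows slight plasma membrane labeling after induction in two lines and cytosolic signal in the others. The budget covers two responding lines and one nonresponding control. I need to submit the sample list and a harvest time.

Before assigning any samples, I must measure the lipids in all nine lines. PH(PLC) can remain cytosolic in roots through a huge PtdIns(4,5)P2 increase. A control chosen from these images could be our strongest producer, and comparing against it would cancel the very expression changes we want.

I will label induced and mock seedlings, parent included, at about six days old, using three replicates of three seedlings. Each sample gets 10 µCi of ³²P-orthophosphate for roughly 20 hours, followed by extraction, thin-layer chromatography and phosphorimaging. I will express PtdInsP2 and PtdInsP as shares of total labeled phospholipid, then calculate induced/mock changes in each share and in PtdInsP2/PtdInsP.

Responders need parent-like mock values and reproducible rises in PtdInsP2 and the ratio beyond the parent's. The control must behave like the parent biochemically. Departure of PH(FAPP1) from the plasma membrane would corroborate substrate consumption.

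A dose and time series will identify the earliest adequate harvest, since root defects can emerge within 12 hours. Because PtdInsP also falls, I cannot attribute responding genes to PtdIns(4,5)P2 alone.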